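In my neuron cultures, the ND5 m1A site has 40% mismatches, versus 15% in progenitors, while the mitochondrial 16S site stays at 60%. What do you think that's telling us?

Most likely, a larger fraction of ND5 transcripts is methylated in your neurons. ND5 is modified by TRMT10C, working with SDR5C1, whereas the 16S site uses TRMT61B, so they can change independently. The steady 16S signal argues against a general shift in detection, although a site that may be nearly saturated is an imperfect control.

The rise could reflect more methylation or different RNA turnover, such as loss of unmodified transcripts. Since ND5 m1A can impede mitochondrial translation, it might affect complex I production during differentiation, but these numbers alone don't show that. Mismatch percentages also need calibration on the native RNA before you call them methylation levels, because reverse transcriptase reads some m1A as ordinary A, at a rate that can differ between sites. You can follow ND5 across your cultures semi-quantitatively, but 40% versus 60% doesn't tell you it is less methylated than 16S.

I'd first sequence the position in mitochondrial DNA from both populations to exclude a shift in heteroplasmy. If they come from different donors, check for G13708A too, as this nearby variant strongly reduces methylation. Then confirm the difference across three independent differentiations, using deduplicated, strand-specific reads from DNase-treated RNA, since DNA or antisense reads can dilute the signal. Loss of mismatches after AlkB treatment would support m1A.

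If it holds, follow ND5 RNA, ND5 protein, TRMT10C and SDR5C1 over a differentiation time course. Interpret any TRMT10C knockdown cautiously, because it also disrupts mitochondrial tRNA processing.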